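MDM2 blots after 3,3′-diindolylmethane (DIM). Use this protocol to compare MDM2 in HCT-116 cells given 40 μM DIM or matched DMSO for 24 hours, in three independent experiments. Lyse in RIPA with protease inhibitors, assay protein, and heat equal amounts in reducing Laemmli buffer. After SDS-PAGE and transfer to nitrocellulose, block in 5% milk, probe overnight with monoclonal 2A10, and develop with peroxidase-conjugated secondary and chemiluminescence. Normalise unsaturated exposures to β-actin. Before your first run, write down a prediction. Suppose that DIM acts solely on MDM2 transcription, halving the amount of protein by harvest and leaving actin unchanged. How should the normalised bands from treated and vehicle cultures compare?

Start with what each band measures. Within the linear range of detection, the MDM2 signal is proportional to the amount of MDM2 on the membrane that the antibody can recognise. Equal protein is loaded and actin is unchanged, so dividing by actin corrects small differences in loading and transfer without removing the treatment effect. Matching the DMSO means that any solvent effect is shared by both cultures.

Could the antibody recognise MDM2 less well after treatment? This is a reasonable question with 2A10, whose binding can be weakened by phosphorylation within its epitope, as happens after DNA damage. Heating in Laemmli buffer would not remove a phosphate, so a masked protein could give a faint band despite being present in normal amounts. For that to alter our prediction, however, DIM would have to change the fraction of MDM2 molecules carrying the modification. Here it acts solely on transcription. The cells make fewer MDM2 molecules, but those molecules should be modified in the same proportion as in vehicle cultures, and each should bind the antibody equally well on average. Masking therefore leaves the ratio alone.

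Nor do we need to adjust for protein turnover or feedback through p53. The halving refers to the protein present at harvest, so it already includes whatever happened during the 24 hours.

For each experiment, divide the background-subtracted intensity of the full-length MDM2 band, at roughly 90 kDa, by that of actin, at about 42 kDa. Then express the treated value relative to the vehicle value on the same blot. The three experiments will show some ordinary densitometric scatter.

**Prediction: the actin bands will match, and normalised MDM2 in DIM-treated cultures will be about half that in vehicle cultures, or roughly 0.5 with DMSO set to 1.**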